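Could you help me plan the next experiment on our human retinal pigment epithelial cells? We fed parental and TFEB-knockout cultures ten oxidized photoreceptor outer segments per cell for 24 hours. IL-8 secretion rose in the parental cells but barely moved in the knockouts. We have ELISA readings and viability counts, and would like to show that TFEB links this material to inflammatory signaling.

First measure how much each line swallows, since quiet knockouts may simply contain less. Fibroblasts lacking TFEB and TFE3 can take up less even when fed, though findings differ between labs, so check your epithelium directly.

Titrate labeled segments, extending higher for knockouts. Wash, exclude surface-bound signal, and measure internal label above vehicle per milligram of protein, including early times. Choose doses giving equal loads, then compare IL-8 after equal durations. A remaining gap supports a role after ingestion, while convergence points to delivery. Without overlapping loads, the question stays open.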